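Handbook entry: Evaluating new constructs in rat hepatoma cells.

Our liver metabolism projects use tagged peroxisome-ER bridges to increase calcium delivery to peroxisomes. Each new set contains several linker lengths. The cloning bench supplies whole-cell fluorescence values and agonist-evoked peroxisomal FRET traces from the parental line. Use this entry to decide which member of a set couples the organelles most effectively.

A quick ranking could blame spacing for poor targeting, or pass a bridge that depends on native contacts.

1. Test every bridge and a non-bridging control with ACBD5 intact and verifiably depleted, because native tethering can conceal unequal rescue.
2. Match fluorescence on peroxisomes, because linkers can alter delivery despite equal expression.
3. Compare similar peroxisome distances from the nucleus, because clustering may change the ER they encounter.
4. Test the bridge-by-depletion interaction across independent transfections to establish whether the background matters.

Pilot these precautions, which are unvalidated in liver cells.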